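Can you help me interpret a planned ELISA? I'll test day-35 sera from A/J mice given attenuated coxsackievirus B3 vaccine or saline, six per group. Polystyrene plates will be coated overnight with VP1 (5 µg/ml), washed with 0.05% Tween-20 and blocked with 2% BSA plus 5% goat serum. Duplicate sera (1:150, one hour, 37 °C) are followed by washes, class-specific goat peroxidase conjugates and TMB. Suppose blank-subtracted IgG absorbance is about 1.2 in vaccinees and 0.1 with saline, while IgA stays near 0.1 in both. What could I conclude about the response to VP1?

Picture an IgG molecule from one of your vaccinated mice. It is diluted 150-fold and spends an hour at 37 °C, where it is perfectly stable, above plastic already covered with VP1, albumin and goat serum proteins. It must then hold on through washes, conjugate incubation and more washes, which favours real binding.

Could it simply stick to the plate or to any protein? Saline sera meet the same surface and give only 0.1, so ordinary stickiness is small. A live vaccine can raise total and polyreactive IgG, but background would have to rise roughly twelvefold to explain your result. That is unlikely five weeks on, with this blocking. An unrelated coating protein would measure that contribution, but I wouldn't expect it to change the reading.

An IgA molecule has a harder hour. It is scarcer in serum and competes with plentiful IgG for the same epitopes, so a small response could be missed at 1:150. It is also detected by a different conjugate, so the two absorbances don't give a ratio of antibody amounts.

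You could conclude that vaccination induced a clear, class-switched serum IgG response recognising VP1, with no detectable serum IgA response at this dilution on day 35, assuming the IgA conjugate works. That leaves mucosal IgA open, and binding to coated VP1 does not by itself show that the antibodies neutralise the virus.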